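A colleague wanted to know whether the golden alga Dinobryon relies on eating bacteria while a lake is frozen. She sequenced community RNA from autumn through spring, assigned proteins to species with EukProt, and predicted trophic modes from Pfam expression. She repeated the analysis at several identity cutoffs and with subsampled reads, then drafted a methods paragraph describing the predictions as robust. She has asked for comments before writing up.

Every one of her checks uses the same Dinobryon reference sequences. Lake transcripts with no close counterpart there stay outside the bin, and the classifier reads them as unexpressed. Changing depth or cutoff cannot supply the missing references. Another database could introduce a winter switch or remove one, so the claim of robustness is premature.

She should rerun the assignment with PhyloDB under identical settings, adding freshwater transcriptomes where coverage is poor. If both collections draw on the same Dinobryon cultures, agreement will say little. After classifying sufficiently complete profiles, she should align the two sets of calls by date and label any switch unique to one as unresolved.

She should also total each bin's transcripts per million by KEGG pathway. Do photosynthesis and carbon fixation decline under ice relative to digestion, fatty acid degradation and autophagy? Even that would only suggest feeding, because an alga in dim light may burn its reserves. How often references alter calls in golden algae is unknown, and confirming bacterial ingestion would take an uptake assay.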